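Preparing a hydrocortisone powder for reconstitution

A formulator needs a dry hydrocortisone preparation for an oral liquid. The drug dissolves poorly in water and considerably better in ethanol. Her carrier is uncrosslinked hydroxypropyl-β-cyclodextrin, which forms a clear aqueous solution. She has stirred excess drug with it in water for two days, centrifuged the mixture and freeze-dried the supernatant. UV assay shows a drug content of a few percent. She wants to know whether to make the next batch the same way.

Keep the aqueous procedure, and continue to recover the product from the supernatant.

A change of solvent deserves attention when a poorly water-soluble drug must enter an insoluble, crosslinked cyclodextrin network, known as a nanosponge. Water supplies such a network with very little dissolved drug, and loaded particles that settle are lost if only the supernatant is kept. Soaking the polymer in a concentrated ethanol solution and filtering it off can then raise loading roughly tenfold.

This carrier, however, is uncrosslinked and dissolves in water. It has no spaces between crosslinks to fill, and it holds the drug mainly in its cavities. Water favours that binding, whereas ethanol weakens it. The complex stays in solution, so the sediment is essentially surplus drug. A content of a few percent is also reasonable, because the carrier is about four times as heavy as the drug, molecule for molecule, and many cavities remain empty.

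Make the batch as follows.

1. Dissolve a weighed amount of cyclodextrin in water at the concentration used before.
2. Add excess hydrocortisone and stir for 48 hours at room temperature, protected from light. Assay filtered samples taken several hours apart to confirm that the concentration has levelled off.
3. Centrifuge, then filter the supernatant so that stray crystals cannot inflate the assay.
4. Freeze-dry the clear liquid and store the powder tightly closed.
5. Dissolve a weighed portion and read its UV absorbance against standards in the same solvent, using a carrier blank.
6. Subtract the drug mass from the sample mass to obtain the carrier mass. Report percentage loading as 100 × drug mass / carrier mass, and name the denominator.

Finally, reconstitute some powder at the intended strength and check that the liquid remains clear over its period of use.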